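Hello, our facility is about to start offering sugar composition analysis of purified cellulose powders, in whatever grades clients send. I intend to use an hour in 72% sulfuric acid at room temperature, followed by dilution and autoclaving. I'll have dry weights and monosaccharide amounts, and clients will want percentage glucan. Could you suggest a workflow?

Check each unfamiliar grade beside Avicel PH-101, which hydrolyses almost completely. That hour leaves at least one batch of Emcocel HD90 partly undissolved, understating glucan, and normalised percentages disguise it. Spin down each hydrolysate and look for solid. Add hexoses × 0.90 to pentoses × 0.88 and compare with dry weight. Keep your routine when nothing pellets and recovery matches Avicel's within scatter. For resistant powders, try ball-milling together with a four-hour swell. Use that result if it gives more glucose without losing other sugars, and tell clients what remains unaccounted for.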